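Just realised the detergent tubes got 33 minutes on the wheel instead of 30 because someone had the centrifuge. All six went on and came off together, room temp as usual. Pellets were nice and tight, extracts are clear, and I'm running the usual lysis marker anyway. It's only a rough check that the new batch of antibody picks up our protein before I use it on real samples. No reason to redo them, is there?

No, there's no reason to redo them. Three extra minutes won't matter for a rough antibody check, especially with all six treated alike. Note the 33 minutes in your book and run the blot as planned.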